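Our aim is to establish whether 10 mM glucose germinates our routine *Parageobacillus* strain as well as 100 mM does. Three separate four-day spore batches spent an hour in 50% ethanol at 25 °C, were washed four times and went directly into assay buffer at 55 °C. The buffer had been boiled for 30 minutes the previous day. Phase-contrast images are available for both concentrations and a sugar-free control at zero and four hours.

The sample history supports an ordinary comparison of proportions. In this genus, sugar germination can collapse when spores exposed to ethanol go on to receive a 100 °C heat activation. Here only the buffer was boiled, before any spores were added. Ethanol was the sole activation, which is sufficient, and 55 °C is the normal assay temperature. The existing images can be used without repeating the preparation.

A scorer unaware of the concentration will classify 100–150 spores per sample. Grey and dark spores will count as germinated. Each fraction p from n spores will carry a standard error of √[p(1−p)/n], and anything below roughly 5% will be recorded as too low to quantify.

After checking the initial images and sugar-free controls for background darkening, we will subtract the four-hour fraction at 10 mM from that at 100 mM for each batch. We will report all three differences and their mean with a confidence interval. A wide interval will be treated as inconclusive, while a clear shortfall at 10 mM will be read as a concentration effect.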